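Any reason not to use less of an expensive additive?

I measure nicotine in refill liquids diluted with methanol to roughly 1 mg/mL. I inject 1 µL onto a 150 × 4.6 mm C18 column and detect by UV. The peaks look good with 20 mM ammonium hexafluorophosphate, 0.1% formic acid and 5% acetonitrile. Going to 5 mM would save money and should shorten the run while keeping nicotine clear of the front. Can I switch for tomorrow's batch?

I would stay at 20 mM. Besides retaining nicotine, that chaotropic salt makes the separation tolerant of your methanol. At 5 mM you can have plenty of retention and still get misshapen peaks that differ from one injection to the next. It is tempting to dismiss 1 µL because it is only about 0.07% of the void volume, but that is not reliably small enough here.

For speed, nudge up the acetonitrile or oven temperature and check that the flavorings remain resolved.

If cost forces the change, dilute your liquids and calibrants with mobile phase. If you are also stuck with methanol, halve the injection to 0.5 µL. Then run the highest concentration about six times, exactly as you would run the batch, and stack the traces. Look for shifting shoulders, widths and tails, since consistent areas can hide inconsistent shapes.

Don't assume 10 mM is a safe compromise. The evidence is sparse and the boundary between 5 and 20 mM is unknown, so any intermediate level needs the same check.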